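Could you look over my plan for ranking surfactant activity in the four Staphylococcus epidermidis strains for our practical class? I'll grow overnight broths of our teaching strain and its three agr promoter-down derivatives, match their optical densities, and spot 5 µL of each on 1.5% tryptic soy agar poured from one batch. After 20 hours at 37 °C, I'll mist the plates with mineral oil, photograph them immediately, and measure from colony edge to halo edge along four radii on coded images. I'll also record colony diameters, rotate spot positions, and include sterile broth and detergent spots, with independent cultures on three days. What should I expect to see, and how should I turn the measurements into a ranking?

You should probably see the widest halo around the parent and narrower ones around the derivatives, because agr drives production of phenol-soluble modulins, the main surfactant peptides of S. epidermidis. The halo will be a zone where the oil droplets change shape and catch the light differently. I am fairly confident of that direction, but less sure the derivatives will separate, since agr feeds back on itself and different promoter defects could all leave production below detection.

A smaller halo could also reflect poorer growth, but matched inocula and colony diameters should expose a large growth difference, and measuring from the edge avoids rewarding a wider colony. Surface-active broth ingredients would show up in your sterile spots, while uneven drying or misting is unlikely to follow one strain through rotated positions on three days. Secreted lipase is another candidate because it also responds to agr, but mineral oil has no ester bonds for it to attack. Finally, the detergent spot distinguishes a failed misting from strains that make too little surfactant to see.

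Go ahead as planned. Average the four distances for each colony, then average any replicate colonies to get one value per strain per day, giving three independent replicates. Rank by mean halo width in millimeters, showing the daily values and colony diameters alongside, without dividing one by the other. Treat strains as tied when their order changes between days or their difference is within your reading error, and report absent halos as below detection. For the class, describe the result as a ranking of diffusible surfactant activity on this agar, since a halo twice as wide need not mean twice as much surfactant.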